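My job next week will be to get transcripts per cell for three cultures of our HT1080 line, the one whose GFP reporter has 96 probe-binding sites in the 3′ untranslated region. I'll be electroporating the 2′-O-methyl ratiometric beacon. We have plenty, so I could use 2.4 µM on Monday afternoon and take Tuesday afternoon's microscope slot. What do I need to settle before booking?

Dose comes first. In this line, 1.6–4.8 µM raises reporter mRNA and protein at 24 hours, so Tuesday's cells wouldn't represent normal expression. Staining the same cells after fixation would only show me the same raised pool.

At 0.4–0.8 µM, detection is just as good and expression doesn't noticeably shift. But by the next day, 0.8 µM misses over half the transcripts. I can't assume an early count makes the high dose harmless, either. I'll load 0.6 µM and book Monday, counting between 30 minutes and 5 hours after the pulse.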